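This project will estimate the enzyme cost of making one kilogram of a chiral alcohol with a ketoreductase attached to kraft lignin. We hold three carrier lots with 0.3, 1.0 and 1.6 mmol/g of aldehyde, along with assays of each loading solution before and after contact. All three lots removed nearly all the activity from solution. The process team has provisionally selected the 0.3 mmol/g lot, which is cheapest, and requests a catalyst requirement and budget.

Depletion data arise whenever enzyme leaves solution, whether it ends up working or inactivated on the solid. Lignin adsorbs protein by itself, so equal depletion can conceal severalfold or larger differences in activity. The sparsest lot may be the worst, probably because it exposes the most hydrophobic backbone. Costing will therefore follow these steps.

1. We will load every lot at 5 mg protein per gram for an identical time, treating 1.6 mmol/g as the leading candidate.

2. We will include carrier reduced beforehand with sodium borohydride. Substantial uptake without aldehydes will demonstrate noncovalent adsorption.

3. We will assay the washed solids and rank them in units per gram. This is the measurement on which the budget depends.

4. We will report yield as (offered activity − supernatant activity) / offered activity, and recovery as bound specific activity / free specific activity.

5. If high yield accompanies low recovery and strong control uptake, we will coat the carrier overnight in 10 mg/mL polyethyleneimine at pH 10, reduce it with borohydride and wash it. Enzyme will then bind for one hour in 10 mM phosphate at pH 8.

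6. Because that attachment is reversible, we will wash a sample with 3 M sodium chloride followed by ethanol, tracking protein on a gel. Release only in ethanol will indicate residual hydrophobic contacts. Repeated reactions on a separate sample will establish the usable lifetime.

7. Catalyst mass will equal the units required per batch divided by measured units per gram. Enzyme cost per kilogram will equal the cost of enzyme offered to that mass divided by the kilograms produced over its lifetime.

Support for the density effect is limited and identifies no optimum, so our own assays will set the final figures. Preliminary budgets will allow for losing four fifths of the activity or more. If recovery remains negligible after coating, we will price another carrier.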